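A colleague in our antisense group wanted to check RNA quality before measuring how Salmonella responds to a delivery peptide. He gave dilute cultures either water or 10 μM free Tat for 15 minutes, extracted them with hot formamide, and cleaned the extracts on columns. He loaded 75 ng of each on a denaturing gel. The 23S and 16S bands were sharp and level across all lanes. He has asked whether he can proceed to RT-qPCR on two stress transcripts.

He can proceed with the RNA he has. Hot formamide becomes a concern when cells have received Tat joined to a peptide nucleic acid (PNA). In that situation, the large ribosomal RNAs can show a pronounced change in apparent size that survives column purification, whether the PNA is targeting or scrambled. Gentle lysozyme lysis avoids it.

His cultures received only the free peptide, so no conjugate was present to cause that problem. He also checked the extraction on the very samples he intends to measure, at equal loading and beside the water control. Sharp, aligned bands therefore carry their ordinary meaning, which is that the ribosomal RNA is in good condition. There is no reason to repeat the experiment with a second lysis method.

The remaining work is routine. He should remove residual DNA with DNase, reverse transcribe equal amounts of RNA, and include controls lacking reverse transcriptase and lacking template. He should then normalize both stress transcripts to reference genes that stay stable under treatment and compare the peptide and water groups across biological replicates.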